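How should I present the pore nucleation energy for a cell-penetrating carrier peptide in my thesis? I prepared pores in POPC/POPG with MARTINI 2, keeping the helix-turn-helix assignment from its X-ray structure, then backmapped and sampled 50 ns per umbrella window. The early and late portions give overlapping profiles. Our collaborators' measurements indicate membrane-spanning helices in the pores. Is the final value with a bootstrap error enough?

That value could be tens of kJ/mol too high, and bootstrapping would never reveal it. Your turn permits U-shaped peptides, which brace the pore poorly and relax far too slowly for 50 ns windows. Early and late profiles can then agree because both are stuck. Given your collaborators' evidence, redo the coarse-grained preparation with one unbroken helix, then backmap and resample. Findings differ among labs, so verify the effect by counting U shapes in both preparations, at both resolutions. Present the original result separately as a sensitivity test.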